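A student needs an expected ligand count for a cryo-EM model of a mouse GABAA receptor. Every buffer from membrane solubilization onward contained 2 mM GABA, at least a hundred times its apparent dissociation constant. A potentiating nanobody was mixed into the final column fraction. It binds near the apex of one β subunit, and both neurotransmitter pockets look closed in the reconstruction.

Ligand density reflects the fraction of frozen particles carrying ligand. For an equilibrated site, entry balances exit, so kon[L](1 − θ) = koffθ, where θ is occupancy and [L] is free agonist. With Kd = koff/kon, this gives θ = [L]/([L] + Kd).

That balance may never be reached if a potentiator arrives first and remotely closes the contacted subunit's empty pocket. This receptor, however, was bathed in GABA throughout purification, before meeting the nanobody. The usual estimate applies, giving θ of about 0.99 or more. Expect two GABA molecules and validate their density normally.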